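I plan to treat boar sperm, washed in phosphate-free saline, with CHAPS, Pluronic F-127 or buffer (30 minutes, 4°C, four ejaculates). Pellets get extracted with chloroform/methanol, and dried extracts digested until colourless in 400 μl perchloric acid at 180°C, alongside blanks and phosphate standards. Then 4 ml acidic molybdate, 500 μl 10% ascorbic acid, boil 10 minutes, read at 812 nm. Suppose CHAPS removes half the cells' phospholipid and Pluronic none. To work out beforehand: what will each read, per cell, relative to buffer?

CHAPS-treated pellets should read about 0.5 times the buffer value per cell, and Pluronic-treated pellets about 1.0, after blank subtraction.

The assay measures the lipid phosphorus left in the cells. Phospholipid solubilised by CHAPS leaves with the supernatant, and chloroform/methanol recovers what remains in the pellet. DNA, phosphoproteins and water-soluble phosphates largely stay out of the organic phase, while the saline contributes no phosphate. Hot perchloric acid converts the extracted phosphorus to orthophosphate, which forms a blue complex with molybdate and ascorbate. Absorbance at 812 nm is proportional to phosphate within the range of the standards. Most phospholipids carry one phosphorus atom, so losing half the phospholipid halves the signal.

Some detergent could remain in the pellet and follow the lipids into the extract. To alter the reading, it would have to supply phosphorus or survive to disturb colour development. Neither CHAPS nor Pluronic contains phosphorus, and digestion until colourless destroys the small organic residue before the molybdate is added. Carryover therefore leaves the prediction unchanged.

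Absolute amounts will vary between ejaculates, so each treatment is expressed against its own buffer control before the four ratios are averaged. For example, if a buffer pellet gives a corrected absorbance of 0.40, the same number of cells should give about 0.20 after CHAPS and 0.40 after Pluronic.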